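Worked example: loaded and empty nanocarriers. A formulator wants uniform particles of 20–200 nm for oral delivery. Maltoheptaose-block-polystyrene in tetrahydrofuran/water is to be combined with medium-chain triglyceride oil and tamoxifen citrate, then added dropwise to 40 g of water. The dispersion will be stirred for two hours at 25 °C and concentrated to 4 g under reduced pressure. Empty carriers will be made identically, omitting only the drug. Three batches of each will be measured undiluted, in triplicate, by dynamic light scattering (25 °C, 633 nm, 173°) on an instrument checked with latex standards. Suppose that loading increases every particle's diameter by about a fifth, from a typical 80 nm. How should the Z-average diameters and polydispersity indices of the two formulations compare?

I start with what uniform growth does to the two numbers. Multiplying every diameter by 1.2 divides every diffusion coefficient by 1.2. The Z-average follows that factor, while the polydispersity index, being a relative variance, stays the same provided the intensity weighting changes little.

Could the single angle distort that weighting or hide a population? At 633 nm and 173° in water, the scattering vector is about 0.026 per nm, so its product with radius rises from roughly 1.05 to 1.27. Both are far below the first scattering minimum near 4.5. Larger particles lose a little weight, but for a moderately narrow distribution I estimate only a 1–2% effect on the size ratio. Small micelles could go unnoticed, since a 20 nm particle scatters a few thousand times less than an 80 nm one, and backscatter is less sensitive to rare large aggregates. That limits claims of absolute uniformity, but if every particle grows alike, it hardly affects this comparison.

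I also wonder about measuring undiluted. Leftover tetrahydrofuran would raise viscosity and inflate the apparent size, but it evaporates much more readily than water, so little should survive a tenfold concentration. Crowding and multiple scattering depend on the solids content, which isn't given. Even 40 mg in the final 4 g would be only about 1% by volume, shifting diffusion by a few percent for these sugar-coated particles, and backscatter detection keeps the optical path short. Both formulations share most of that bias, whereas erasing the effect would take a difference of nearly 20% between them.

I therefore expect the loaded carriers to have a Z-average about a fifth higher, roughly 96 nm against 80 nm, with essentially unchanged polydispersity indices. The 16 nm shift is well above typical instrument repeatability of a nanometre or two, and both averages sit comfortably within the 20–200 nm target.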